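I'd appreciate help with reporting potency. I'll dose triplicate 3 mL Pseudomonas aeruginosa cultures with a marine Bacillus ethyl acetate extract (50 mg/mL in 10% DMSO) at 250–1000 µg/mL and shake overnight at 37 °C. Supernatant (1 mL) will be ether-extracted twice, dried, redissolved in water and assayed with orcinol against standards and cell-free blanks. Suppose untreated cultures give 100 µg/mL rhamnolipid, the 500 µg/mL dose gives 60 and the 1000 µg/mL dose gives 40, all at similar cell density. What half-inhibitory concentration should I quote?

Your top dose needs 60 µL of stock in 3 mL, giving 0.2% DMSO, and the 500 µg/mL dose gives 0.1%. DMSO can alter Pseudomonas quorum-controlled products, but substantial effects generally need percent-level concentrations, roughly five to ten times your maximum. It is unlikely to explain a 40–60% fall, especially at similar cell density. Adding 0.2% DMSO to the untreated cultures would cover it cheaply.

Carry-over of orcinol-reactive material could mask inhibition, since you add up to 1000 µg/mL extract against 40–100 µg/mL rhamnolipid. However, free sugars partition poorly into ether, and cell-free blanks containing each dose remove the remaining background. Two ether extractions are unlikely to saturate with only 40–100 µg of rhamnolipid, so at similar supernatant pH, fractional losses should largely cancel.

Your doses give 40% and 60% inhibition and bracket the midpoint. Interpolating on log dose gives √(500 × 1000), or 707 µg/mL, while linear interpolation gives 750. Quote an IC50 of approximately 700 µg/mL of crude extract for overnight rhamnolipid accumulation, stating that it was interpolated between 500 and 1000 µg/mL, with at most 0.2% DMSO and no evident change in final cell density.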